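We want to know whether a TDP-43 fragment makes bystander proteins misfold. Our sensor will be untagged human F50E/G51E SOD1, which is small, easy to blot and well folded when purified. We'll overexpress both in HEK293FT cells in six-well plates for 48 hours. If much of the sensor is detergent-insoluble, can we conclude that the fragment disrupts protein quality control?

You would be inferring a sensor's resting state in cells from its behaviour outside them. An engineered sensor may be tripped simply by being overproduced, and then whatever accompanies it gets the blame. Here, a harmless fragment could appear to drive SOD1 out of solution.

Untagged F50E/G51E needs no help to become about as insoluble as the ALS mutant A4V in that line by 48 hours, probably in part because dimerization normally steadies it. Its pellet band alone therefore couldn't support your conclusion, and its soluble-looking fluorescent fusions are no substitute for a baseline.

Fractionate the sensor without the fragment, at matched expression, and compare its pellet-to-supernatant ratio with those of wild type and A4V. Unless it is near wild type, drop the yes-or-no reading and compare ratios with and without the fragment at 24 and 48 hours.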